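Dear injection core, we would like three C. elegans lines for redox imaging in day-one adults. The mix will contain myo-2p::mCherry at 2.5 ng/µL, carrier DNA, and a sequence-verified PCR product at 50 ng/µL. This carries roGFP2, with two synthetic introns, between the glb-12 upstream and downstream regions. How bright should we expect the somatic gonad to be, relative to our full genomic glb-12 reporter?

Thanks for the details. The two constructs you are comparing differ in more than their fluorophore, since one has lost the interior of the gene. That interior can hold sequences that switch transcription on in particular cells, and a correct promoter may be ineffective there without them. In your product, roGFP2 occupies the stretch where the four glb-12 introns were. Expect red pharynges but no usable somatic gonad signal, which could easily pass for a dim sensor.

These flanks require the native introns for expression in that tissue, and your synthetic pair won't meet the need. There is no recloning involved, though. Please send three purified genomic PCR products, spanning intron 1, introns 2 plus 3, and intron 4. We'll add each at 2–6 ng/µL and reduce the carrier accordingly. They probably act by bringing enhancers near the promoter as the array assembles.

We can't promise a particular brightness, because the benefit hasn't been quantified. Check at least ten animals across the lines against your reporter and fragment-free controls, and take ratios only where the gonad is clearly fluorescent.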